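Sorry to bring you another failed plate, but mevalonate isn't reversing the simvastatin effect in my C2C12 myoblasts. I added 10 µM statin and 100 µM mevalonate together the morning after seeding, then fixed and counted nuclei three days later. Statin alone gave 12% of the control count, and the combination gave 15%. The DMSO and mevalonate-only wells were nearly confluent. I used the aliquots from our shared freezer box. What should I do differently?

My best bet is too much statin for that amount of mevalonate. Three days at 10 µM is harsh on C2C12 myoblasts, and mevalonate enters cells poorly, so 100 µM can fall short. Try 1, 3 and 10 µM simvastatin against 0, 0.1, 0.5 and 1 mM mevalonate, with matched DMSO, and count at 48 hours, before the controls become confluent.

The next suspect is the shared aliquots. Healthy mevalonate-only wells show that it is harmless, but not that it is active or correctly labelled. Make both stocks fresh and run the old mevalonate alongside. Check that you have mevalonolactone or a mevalonate salt, since the phosphorylated forms barely enter cells. The lactone often works directly, but if your protocol opens it with NaOH, neutralise it before use.

On the same plate, include statin plus 10 µM geranylgeraniol, which bypasses mevalonate to restore the protein prenylation these cells need. If that rescues and only fresh mevalonate works, discard the old aliquots. If both mevalonate stocks work at higher concentrations, it was the dose. If only geranylgeraniol works, suspect uptake, and add mevalonate a few hours early and refresh it daily.

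If neither rescues even with fresh, lower-dose simvastatin, suspect toxicity unrelated to the pathway and repeat with another lot or with atorvastatin.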